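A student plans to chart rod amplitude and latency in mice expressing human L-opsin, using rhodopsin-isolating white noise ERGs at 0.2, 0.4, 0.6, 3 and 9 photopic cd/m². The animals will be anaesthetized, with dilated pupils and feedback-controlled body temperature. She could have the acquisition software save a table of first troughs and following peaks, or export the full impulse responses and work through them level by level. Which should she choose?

Cooling under anaesthesia would distort latencies, but the temperature control deals with that. The choice turns instead on reducing a curve to a few numbers before its form is known. An automatic search finds extremes in almost any trace, and its output gives little warning when they belong to a different kind of response.

At her three dim levels, the table should correctly list a rod trough near 32 ms and a peak near 60 ms. At the two bright levels it may list a trough near 40 ms, which she would read as a delayed rod response. Missing from the table would be the positive wave near 15 ms that precedes it.

That pattern resembles a cone response with its sign reversed. It can appear in these mice at about 2.5 to 10 cd/m², only slightly smaller than the response to driving L-opsin directly. Signalling from rods to cones through horizontal cells might explain it, but this is unproven, and results vary between laboratories.

She should therefore export the traces and establish their polarity first. Each level needs duplicate rhodopsin-isolating and L-opsin-isolating recordings at matched mean chromaticity, and a steady-background noise record. Traces that exceed the noise and match the dimmest rod response go into her curves, with the first 6 ms as baseline. Those matching the negated L-opsin response are reported separately, with their sign intact.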